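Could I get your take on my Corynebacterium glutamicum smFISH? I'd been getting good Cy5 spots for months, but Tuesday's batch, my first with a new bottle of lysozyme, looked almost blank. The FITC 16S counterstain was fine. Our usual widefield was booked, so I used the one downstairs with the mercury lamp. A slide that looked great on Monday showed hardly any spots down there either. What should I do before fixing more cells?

My bet is the downstairs microscope. Monday's good slide also failed there, and the new lysozyme cannot explain that. Mercury lamps have little output around 640 to 650 nm, where Cy5 absorbs best, and an unsuitable filter cube or a camera with an infrared blocking filter can lose much of the remaining signal. The abundant 16S target in FITC would still look fine, so Tuesday's batch may be perfectly good.

Keep both slides cold and dark, and book half an hour on your usual widefield. Image Monday's first, then Tuesday's, using your normal settings and fresh fields. Focus in phase contrast or briefly in FITC, take the Cy5 stack first, and compare with Monday's saved images at the same display range.

- If both show spots, it was the microscope, and you can carry on with the new lysozyme.
- If Monday's is good and Tuesday's is blank, that batch has a problem too. Split one lot of fixed cells between the old lysozyme, if any remains, and the new at half, normal and double concentration. Good 16S staining does not guarantee enough access for mRNA detection. Also check the probe dilution, formamide concentration and culture conditions.
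- If both are blank, Monday's has probably faded, so it no longer tells you anything about downstairs. Cy5 is vulnerable to ozone and to exhausted oxygen scavenging buffer. Check the channel with far-red beads, then hybridize any leftover fixed cells with a fresh probe aliquot and fresh mounting medium, including the lysozyme comparison.

If you need to work downstairs again, check for a proper Cy5 cube, a sensitive monochrome camera and an oil objective of about NA 1.4, with all the light sent to the camera. For regular use, a red LED would help, as would Cy3 or TAMRA probes, which suit the strong 546 nm mercury line. Take a known good slide whenever you change instruments.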